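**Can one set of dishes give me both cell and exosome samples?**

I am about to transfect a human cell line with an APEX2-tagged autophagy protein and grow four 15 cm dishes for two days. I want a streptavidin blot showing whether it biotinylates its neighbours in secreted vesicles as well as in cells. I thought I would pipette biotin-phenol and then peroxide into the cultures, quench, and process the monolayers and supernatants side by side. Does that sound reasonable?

**Best answer**

One set is fine, but take the medium off first. With APEX2-GABARAP overexpressed in HEK293 cells, your sequence labels the cells while the vesicles show no detectable biotinylation, despite the fusion being in the vesicle preparation. Labelling them as a pellet gives a visible signal. Other fusions and lines are untested, so make pelleting your default too.

Use exosome-depleted serum for the 48 h culture. Clear the harvested medium at 300 × g for 10 min, followed by 2,000 × g for 20 min. Reduce it to a tenth of its volume in a centrifugal concentrator (2,500 × g, 12 °C), and bring the vesicles down with a polymer precipitation reagent. Apply biotin-phenol and peroxide without breaking up the pellet, beginning with your normal live-cell conditions. Quench, lyse in RIPA and blot with streptavidin-HRP, also probing for your fusion, Alix, CD81 and calnexin.

For your four dishes, pool the medium and make two pellets, one without peroxide, to load equally on the blot. Label the monolayers in their own reaction.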